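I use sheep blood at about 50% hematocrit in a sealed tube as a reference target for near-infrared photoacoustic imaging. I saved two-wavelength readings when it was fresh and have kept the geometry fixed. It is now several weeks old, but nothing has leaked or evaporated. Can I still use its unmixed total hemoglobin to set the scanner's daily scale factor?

First compare today's apparent total hemoglobin, T, with the fresh value, T0, correcting both for independently measured fluence and gain. Stored cells lyse, and in concentrated blood the apparent total falls roughly in proportion to lysis even though no hemoglobin escapes. Your scale factor would mistake that loss for instrument drift. Estimate the lysed fraction as 1 − T/T0, and replace the target if it exceeds replicate scatter. This relationship is not established for sheep blood, so check it with spun hematocrit and known mixtures of fresh blood and its lysate.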